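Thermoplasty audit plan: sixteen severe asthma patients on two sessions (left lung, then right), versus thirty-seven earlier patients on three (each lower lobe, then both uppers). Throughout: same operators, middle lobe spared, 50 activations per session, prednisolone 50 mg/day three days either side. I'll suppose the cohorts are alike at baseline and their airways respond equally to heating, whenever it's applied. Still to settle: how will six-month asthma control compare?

The first thing I would add up is the treatment delivered. At 50 activations per session, your two-session patients receive 100, while the earlier patients received 150. Each activation heats only about 5 mm of airway, so that is roughly 50 cm against 75 cm treated. The upper lobes get about 25 activations each under either schedule, assuming an even split, but each lower lobe falls from 50 to about 25. Equal responsiveness to heating does not make up for airway that is never heated.

That shortfall would be harmless if benefit had already levelled off by 100 activations. However, a lower lobe commonly offers enough accessible airway for 50 or more, and smooth muscle reduction is mainly local. Halving the count probably leaves useful targets untreated. Symptoms need not improve in proportion, since some benefit may come from neural effects or placebo response, but I would not assume a plateau.

Prednisolone exposure also differs, with two courses against three, or roughly 300 to 350 mg extra in the earlier cohort. Its effect should fade within weeks, so it is unlikely to matter if the six months are counted from the final session.

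I would expect both cohorts to improve, with somewhat poorer six-month control in the two-session group. As a rough illustration, if three sessions improve the Asthma Control Questionnaire score by 1 to 1.5 points, proportional benefit would leave a gap of 0.3 to 0.5, and diminishing returns would make it smaller. With sixteen and thirty-seven patients and a standard deviation near one point, your confidence interval would be roughly ±0.6, so a real deficit could easily look like no difference. Report this as 100 activations in two sessions versus 150 in three. To test the schedule itself, you would need about 75 per session, matching lobar coverage, if patients tolerate it.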